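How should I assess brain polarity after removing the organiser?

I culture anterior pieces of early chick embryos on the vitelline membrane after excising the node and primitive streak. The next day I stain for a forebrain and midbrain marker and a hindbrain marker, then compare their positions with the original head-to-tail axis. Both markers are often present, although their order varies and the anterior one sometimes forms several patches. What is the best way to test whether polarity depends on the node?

A stain shows where cells ended up, and in these explants they can travel a long way. Excision splits the neural plate. With an open slot and room to spread, its halves fold separately, collide and protrude backwards into the gap. OTX2 can then lie in patches behind KROX20 for mechanical reasons, so reversed order cannot show that the node sets polarity.

Repeat the experiment with the midline closed. Remove yolk and saline, and nudge the sides into contact with an eyelash knife. Burn small spots in the membrane with a soldering iron at about 250°C, making a complete barrier close to the explant. A distant or partial barrier still permits expansion. Check contact, record orientation and incubate for about 24 hours.

Use both steps, because they have not been tested separately. The evidence consists of example movies and stains, so pilot the spacing and check healing by time-lapse.

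Include tightly confined intact embryos and stage-matched explants retaining the node. Analyse CHORDIN-positive explants separately. Normal order in the negatives shows only that coarse patterning can proceed without the node after excision.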